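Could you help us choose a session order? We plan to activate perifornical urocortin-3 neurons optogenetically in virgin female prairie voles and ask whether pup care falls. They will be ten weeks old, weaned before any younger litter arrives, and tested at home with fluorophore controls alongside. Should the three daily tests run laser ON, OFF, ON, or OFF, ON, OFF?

Your orders differ in whether an inexperienced animal gets to practise before you interfere. When measuring a behaviour also teaches it, a baseline may leave it harder to disrupt.

That is probably why, in virgin female mice, one unstimulated encounter with pups can establish parenting that activating these neurons no longer overrides. Your voles will be just as new to pups, so starting with OFF could shrink the effect and suggest a species difference that isn't there. This is only a suspicion, since the mouse evidence is thin and voles may differ.

I would choose ON, OFF, ON. Habituate to the room and tether without pups, limit each test to five minutes, and stop at once if a pup is bitten. Give controls the same order and light, and test the group-by-session interaction. In mice, the deficit appears mainly in the second ON session, so finish all three. If you can spare animals, pilot both orders. If the concern carries over, voles that start unstimulated should show less suppression than those stimulated from their first encounter.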